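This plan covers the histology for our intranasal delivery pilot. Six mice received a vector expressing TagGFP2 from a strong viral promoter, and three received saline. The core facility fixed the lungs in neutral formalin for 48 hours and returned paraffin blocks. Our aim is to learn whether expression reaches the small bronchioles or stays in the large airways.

Image TagGFP2's own fluorescence before doing any antibody work. Processing dims the protein, but heavily loaded cells can retain enough to stand out. Looking takes about an hour, whereas immunostaining takes two days and its heat retrieval may destroy the remaining fluorescence.

Cut serial 5 μm sections from both groups and reserve the neighbors. Melt the wax briefly at about 60°C. Give the slides 3 minutes each in xylene, fresh xylene, 95% ethanol, 75% ethanol and distilled water, then mount in aqueous DAPI antifade.

Locate bronchioles with DAPI and promptly photograph them through FITC filters, just below saturation, using identical settings for saline lungs. Score cell-shaped signal that clearly exceeds saline epithelium, excluding objects that also glow red.

Survival varies between labs even with strong expression, so verify it by immunostaining a neighboring section from a lung known to express TagGFP2. Also stain wherever the signal is faint or missing. Dark bronchioles alone cannot show that delivery stopped at the large airways.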